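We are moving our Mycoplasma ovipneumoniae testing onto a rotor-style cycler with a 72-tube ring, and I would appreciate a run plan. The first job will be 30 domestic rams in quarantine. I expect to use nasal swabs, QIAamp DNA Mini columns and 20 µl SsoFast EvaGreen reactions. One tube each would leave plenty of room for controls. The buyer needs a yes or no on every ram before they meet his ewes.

Give each ram two tubes, one with 2 µl of undiluted extract and one with 2 µl of a 1:10 dilution in PCR-grade water, and collect from the nasopharynx. Sixty tubes still leaves twelve places for controls. To reach the site, guide a long cotton swab through a nostril about 5 cm farther than you would for a nasal sample.

Sheep DNA prepared with your kit can suppress an EvaGreen reaction for this organism completely, and an affected assay misses most carriers on undiluted nasal extracts. Whatever does this is still unidentified, but it comes in with the extract, so don't expect a different cycler to remove it. The deeper site gives more positives, and dilution can double the positives from swabs taken through the nostril without costing specificity.

Call a ram positive when either tube amplifies with the expected melt peak. You may still miss roughly one carrier in four. Keep the negative rams in quarantine until you have tested their nasopharyngeal DNA by conventional 16S or nested rpoB PCR and sequenced any bands.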